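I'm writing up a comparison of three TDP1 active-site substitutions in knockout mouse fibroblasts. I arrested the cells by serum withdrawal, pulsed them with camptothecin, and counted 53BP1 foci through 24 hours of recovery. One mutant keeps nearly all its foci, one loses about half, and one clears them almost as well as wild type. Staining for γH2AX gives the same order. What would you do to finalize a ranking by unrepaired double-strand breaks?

Foci form when cells modify chromatin around a break and recruit proteins to it. They disappear when that signaling ends, which in some genotypes may precede repair. Since γH2AX helps retain 53BP1, their agreement is not independent evidence, and your best-looking mutant could be the worst.

Measure breaks by neutral comet in all three mutants, wild type and empty vector. The last matters because inactive protein may obstruct backup repair.

Pilot from 25 µM camptothecin for one hour to find unsaturated tails. Harvest untreated cells, then drug and vehicle samples at washout and after 24 serum-free hours, with parallel coverslips for foci. Embed, lyse, and electrophorese in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, at 0.5 V/cm for one hour. Count apoptotic-looking comets separately.

For three or more independent experiments, calculate E(t) as treated minus vehicle mean tail moment. Rank by E(24), allow ties, and report E(24)/E(0).

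Reversals have little documentation and their mechanism is untested, so check any disagreement by premature chromosome condensation. Persistent tails and fragments mean that the foci missed unrepaired breaks.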